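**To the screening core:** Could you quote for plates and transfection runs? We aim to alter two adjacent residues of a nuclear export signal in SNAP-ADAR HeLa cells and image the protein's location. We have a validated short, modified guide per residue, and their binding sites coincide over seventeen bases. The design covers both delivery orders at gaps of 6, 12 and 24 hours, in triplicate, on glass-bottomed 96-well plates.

**Reply:** Before pricing this, we noticed that all six conditions exist to give two reagents separate access to one location. Such timetables assume a long tenancy. Where a reagent alters its target for good and then falls away, access reopens without anyone arranging it.

For you, the alteration is the edited base, and the guide probably doesn't linger beside it. You would be paying for eighteen wells and repeated handling to solve a problem that may be absent, and might mistake differences in time since transfection for an effect of order.

Overlapping SNAP-ADAR guides need not compete, so we suggest starting with a single mix, although it isn't a proven optimum. Reverse-transfect 50,000 cells with 2 pmol of each guide in 150 µL. Repeat both at 48 hours and image at about 72, depending on protein turnover. We'll quote for three conditions in triplicate: your pair, and each guide with a distant recruiting guide at equal total dose. We would add timed deliveries only if sequencing shows that your pair alone loses editing.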